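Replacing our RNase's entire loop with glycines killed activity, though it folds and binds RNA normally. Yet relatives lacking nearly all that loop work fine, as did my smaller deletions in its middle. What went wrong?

Most likely you replaced an essential residue at one end of the loop. Your smaller deletions spared the ends, and relatives lacking nearly all of it probably keep them too. A side chain there could help catalysis or position the RNA, the catalytic residues or a metal, without being needed for folding. Normal binding doesn't rule out a lost RNA contact, because other contacts can hold the substrate while it sits wrongly for cleavage.

The other good possibility is that the glycine stretch is too flexible. A short natural turn holds its neighbors in place, whereas a long floppy one can let them drift or get in the active site's way.

Align the loop ends with those relatives and look for conserved residues that you changed but your active deletions kept, especially arginine or lysine. Check their contacts in an RNA-bound structure if there is one. Then make two constructs: one restoring three or four native residues at each end with glycines still in the middle, and one carrying the short turn from the closest active relative. If restoring the ends rescues activity, make single alanine substitutions there in wild type to find the residue responsible, and confirm by restoring it alone in the glycine version. If only the short turn works, length or flexibility is the likelier problem.

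Resequence the whole gene first, since a stray active site mutation would look identical, and purify an inactive catalytic mutant alongside so that contaminating RNase doesn't pass for rescue. If you just need a working enzyme with little loop, use your largest active deletion.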